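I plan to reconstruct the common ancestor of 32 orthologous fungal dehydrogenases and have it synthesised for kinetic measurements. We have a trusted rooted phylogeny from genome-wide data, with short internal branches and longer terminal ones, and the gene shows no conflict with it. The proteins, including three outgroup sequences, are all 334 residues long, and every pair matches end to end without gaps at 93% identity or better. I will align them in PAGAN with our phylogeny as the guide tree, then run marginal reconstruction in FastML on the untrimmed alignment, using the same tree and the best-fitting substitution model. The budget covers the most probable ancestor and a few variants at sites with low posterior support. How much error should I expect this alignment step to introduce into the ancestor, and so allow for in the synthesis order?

Alignment damages a reconstruction when it places nonhomologous residues in one column, and that happens mainly where the position of a gap is uncertain. Your sequences are all 334 residues long and match without gaps, with at most about 23 differences between any pair. Long identical stretches fix the register throughout, including in the outgroups, so there is essentially only one sensible alignment.

Could PAGAN's use of the tree bias it? A guide tree influences where insertions and deletions are inferred, and reusing that tree for reconstruction can reinforce those choices. Here there are no such choices to make. A hidden insertion with a compensating deletion would have to improve the match enough to pay for two gaps, and none of your pairwise comparisons suggests one. Leaving the alignment untrimmed is equally harmless, since there are no ragged ends or doubtful columns, and FastML has no gaps from which to build an overlong ancestor. Trimming could only remove residues that you need to synthesise.

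Short internal branches with longer terminal ones can make a topology hard to establish, but yours comes from genome-wide data and the gene does not contradict it. At 93% identity, even the longer branches are too short for saturation to be a serious concern. A few sites may still be ambiguous because the early lineages carry different residues or changed in parallel. That uncertainty would exist with a perfect alignment, and it should appear in the posterior probabilities that you already intend to use.

I would expect the alignment step to introduce no wrong residues at all, and I am very confident of that, although it does not make every ancestral residue certain. Allow nothing for alignment error in the order. Run PAGAN and FastML as planned, synthesise the most probable 334-residue ancestor, and spend the variants on the sites with low posterior support.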